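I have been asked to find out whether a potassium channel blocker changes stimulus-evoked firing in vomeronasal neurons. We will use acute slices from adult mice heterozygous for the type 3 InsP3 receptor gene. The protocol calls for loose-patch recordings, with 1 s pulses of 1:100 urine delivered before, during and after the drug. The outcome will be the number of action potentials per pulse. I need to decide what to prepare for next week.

My first thought is whether urine is a strong enough stimulus. It becomes a problem in whole-cell voltage clamp, where these mice give only about 3 pA at −70 mV with a high-chloride internal. Partial block then means a change of a fraction of a picoampere. For that job I would first try 10 nM estradiol disulfate (E1050), which draws several hundred picoamperes from responsive apical neurons.

But I will be counting spikes through a loose patch. Brief pulses of diluted urine readily evoke repeatable action potentials in slices, and I never have to resolve the small current underneath them. Changing ligand would restrict my choice of cells without solving any problem I have.

So I need only the ordinary controls. I will apply vehicle, establish a steady urine response, and count spikes in a fixed window after each pulse, subtracting the spontaneous firing for that condition. I will compare each neuron with itself during drug and washout. I am preparing 1:100 urine and running the protocol as written.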